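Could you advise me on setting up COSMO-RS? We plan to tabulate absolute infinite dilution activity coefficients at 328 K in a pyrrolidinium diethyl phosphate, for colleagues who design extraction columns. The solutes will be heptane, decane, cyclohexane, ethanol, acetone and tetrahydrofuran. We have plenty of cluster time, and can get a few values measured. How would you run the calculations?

Your numbers will come from two stages, a quantum calculation and an approximate model of molecular interactions, and cluster time improves only the first. When a later stage limits accuracy, refining an earlier one can move the error around without shrinking it. That is probably what happens in COSMO-RS for these liquids.

Which way the error moves has to be learned from experiment. If you spend your allocation on the top level, BP-TZVPD-FINE, heptane and decane may come out about ten times too high, and your colleagues would assume far too little alkane dissolves. The standard BP-TZVP tends to err low.

So choose by solute family. Start with the cheapest level, BP-SVP-AM1, for the three hydrocarbons, since it tends to come closest, though still low. It needs AM1 geometries followed by BP/SVP COSMO single points, for ions and solutes alike. Start with FINE for ethanol, acetone and tetrahydrofuran, where it usually does best. If the ions are separate components, halve the coefficients unless the software already has.

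Other labs' results are mixed, so use your measurements to check this. Run all three levels, and for each family keep the one with the smallest root mean square of ln(predicted/measured). Tell the designers to allow for a remaining error of about twofold.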